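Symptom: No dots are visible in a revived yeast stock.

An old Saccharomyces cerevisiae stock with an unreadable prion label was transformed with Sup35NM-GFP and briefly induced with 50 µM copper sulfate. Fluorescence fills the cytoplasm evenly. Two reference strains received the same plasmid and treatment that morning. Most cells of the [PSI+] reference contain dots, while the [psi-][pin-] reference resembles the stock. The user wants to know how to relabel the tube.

Diagnosis: The stock scores as [psi-], and nothing suggests an assay fault.

Even fluorescence is misleading when Sup35NM carries mCherry. That fusion often looks diffuse in [PSI+] cells, probably because proteolysis frees fluorescent fragments that stay soluble. Here the tag is GFP, and the same plasmid revealed existing aggregates in the positive reference under identical conditions. The ordinary interpretation therefore applies.

Action: Finish the routine scoring.

1. For each of the three cultures, divide the number of cells with foci by the number of fluorescent cells examined. Check that the stock matches the negative reference and falls well below the positive.
2. List any rings or rods on their own, since these suggest fresh aggregation in a [psi-][PIN+] background.
3. Make the usual independent confirmation by semi-denaturing agarose electrophoresis. A [psi-] stock should lack SDS-resistant Sup35.
4. Relabel the tube [psi-], and log the construct and induction conditions.

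There is no reason to change the fluorescent protein or to investigate reporter cleavage.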